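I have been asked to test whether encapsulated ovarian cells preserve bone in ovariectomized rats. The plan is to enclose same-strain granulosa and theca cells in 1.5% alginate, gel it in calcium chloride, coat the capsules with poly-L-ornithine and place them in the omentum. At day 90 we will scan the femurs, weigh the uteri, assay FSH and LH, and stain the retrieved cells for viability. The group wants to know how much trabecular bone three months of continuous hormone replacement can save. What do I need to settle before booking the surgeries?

The word "continuous" needs evidence, and nothing on my list supplies it. In some calcium-gelled implants of this very design, plasma estradiol starts falling around day 40–60 and keeps falling through day 90. It stays above untreated levels, progesterone holds, and FSH and LH remain suppressed. Bone and uterus still benefit, and the capsules come out intact with mostly live cells. I could pass every planned check and still misdescribe the exposure behind my bone result.

Labs differ in whether they see this, so I need to find out what our implants do.

First, I will include empty-capsule and ovary-intact controls and measure estradiol and progesterone in all groups every week through day 90. At retrieval, I will inspect the implants for mineral.

Second, I will read the trends. If estradiol only wobbles from week to week, calcium is fine for this period. If it alone declines over several weeks, I will suspect the gel before the cells, even if I see no deposits.

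Third, in that event, I will compare calcium capsules with otherwise identical ones whose 1.5% (w/v) alginate is crosslinked with strontium chloride. I will have to work out the salt concentration and gelling time. In affected coated omental capsules, this swap holds estradiol steady for 90 days. Avoiding calcification is the likely reason, but the benefit does not depend on that being right.

Fourth, any strontium arm needs its own empty strontium-gelled capsules. This matters especially here, because strontium itself can act on bone and I could credit its effect to the cells. I cannot assume that the swap is safe or improves the femurs, since neither has been shown.

Finally, if progesterone drifts too, or estradiol drops with both ions, I will look into cell loss, oxygen supply and luteinization.

I will book the first cohort with calcium gels and weekly bleeds, and let its estradiol curves decide whether a strontium comparison follows.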